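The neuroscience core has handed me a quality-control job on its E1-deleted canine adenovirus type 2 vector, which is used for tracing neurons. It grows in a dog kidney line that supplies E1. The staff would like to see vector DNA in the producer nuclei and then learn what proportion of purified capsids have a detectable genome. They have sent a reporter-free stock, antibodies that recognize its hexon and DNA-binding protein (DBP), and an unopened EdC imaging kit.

My first question is whether these cells will put the label into viral DNA. EdC works for human adenovirus in A549 cells but fails in the complementing lines HEK293 and HER911, even as the virus replicates. No staining adjustment repairs that. The alternative there is 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT), which intercalates and so reacts where ordinary tetrazine dyes fail. E1 has not been shown to cause the problem, and I cannot assume either analog works in this dog line. I will test both before committing a batch.

1. I will pulse separate infected coverslips with 2.5 µM EdC or with VdU at doses up to 50 µM. Hours 16 to 20 are my starting window, though this vector's timing may differ. I will include infected cells without analog and a positive control for each stain.
2. I will fix with 3% paraformaldehyde for 15 minutes, quench with 25 mM ammonium chloride for 10 minutes, and permeabilize with 0.5% Triton X-100 for 5 minutes.
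3. After far-red DBP staining, the VdU samples and their controls get fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. The EdC set gets copper and azide.
4. I will look for signal that matches DBP and rises above the no-analog background. Unlit compartments with a bright positive control would point to failed incorporation. I will also compare infectious yields with and without label.
5. If VdU passes, it will stay in the culture from 4 hours until harvest, to cover the late DNA that is likely to be packaged.
6. I will bind purified particles to polylysine coverslips, fix, quench, immunostain hexon in far-red, and apply AO-6MT as above, without heat opening.
7. Identically stained unlabeled particles will define my threshold. I will report positive hexon spots over total hexon spots, noting that a dark capsid may still contain unlabeled DNA.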